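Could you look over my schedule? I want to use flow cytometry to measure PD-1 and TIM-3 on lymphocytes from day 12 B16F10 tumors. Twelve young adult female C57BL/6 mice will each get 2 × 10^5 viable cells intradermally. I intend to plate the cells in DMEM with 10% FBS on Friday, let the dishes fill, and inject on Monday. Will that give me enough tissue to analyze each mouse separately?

The weekend is the part I would change. B16F10 dishes at about 80–100% confluence give black pellets, and for at least one stock in this model, black cells yield smaller day 12 tumors than gray to white cells. Filling the dishes gains you cells on Monday but risks leaving you less tissue to stain.

Thaw early enough for 3–5 passages. Make the first split at 50–60% confluence, then seed 1.5 × 10^6 cells in 8 mL per 10 cm dish. Split roughly every day, weekends included, so that no dish passes 80%, or about 6 × 10^6 cells. If you need more cells, add dishes.

On injection day, look at the pellet before counting. You want gray to white, with viability of 95% or better. If it is black, postpone and thaw again, however good the count.

Expect tumors of about 5–15 mm even then, so design your panel around the small ones. Arrange weekend cover for the splits, and book the cytometer once pale cells are in the mice.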